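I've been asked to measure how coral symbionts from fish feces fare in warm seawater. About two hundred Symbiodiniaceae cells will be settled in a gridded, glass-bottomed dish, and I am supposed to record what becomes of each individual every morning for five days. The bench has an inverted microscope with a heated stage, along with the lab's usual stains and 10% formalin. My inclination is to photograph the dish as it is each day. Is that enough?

Would I be missing anything by leaving the formalin on the shelf? It is a mistake to assume that fixation wipes out the live/dead distinction in these algae. After 10% formalin, trypan blue turns the previously dead cells blue and leaves the rest golden-brown. If I wanted a population snapshot from a separate dish each day, I could fix and stain.

But I need the history of each individual. A cell fixed on the first morning has no second morning, and a replacement dish would contain different cells. Fixation would end the very record I'm meant to collect, so my inclination is right.

I'll map the cells to their grid squares, hold the temperature steady, keep illumination brief and revisit the same positions daily. For each one, I'll note division, bleaching or disintegration, and I'll list cells that drift away as lost to observation, not dead. A dish at normal temperature will get the same imaging. I'm going ahead with repeated observation of unfixed cells for all five days.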